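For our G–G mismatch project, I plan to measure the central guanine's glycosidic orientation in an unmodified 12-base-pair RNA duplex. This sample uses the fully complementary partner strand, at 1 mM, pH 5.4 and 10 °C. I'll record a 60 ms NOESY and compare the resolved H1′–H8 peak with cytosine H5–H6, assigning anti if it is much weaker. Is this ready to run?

Spin diffusion is the standard objection, but at 60 ms it won't blur so coarse a distinction. Inferring a long distance from a small peak can also fail when a molecule divides its time between conformations and its lines widen. Opposed guanines do this by trading the syn and anti positions of a Hoogsteen pair, which is why they call for N1-methylguanosine trapping and C8 measurements.

Hiding a syn base that way requires a substantially populated syn state. With the fully complementary strand, your guanine faces cytosine in an ordinary Watson–Crick RNA helix, and has no second guanine to trade with.

Go ahead as planned. Expect an H1′–H8 peak roughly a tenth as strong as the reference, and assign anti on that basis.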